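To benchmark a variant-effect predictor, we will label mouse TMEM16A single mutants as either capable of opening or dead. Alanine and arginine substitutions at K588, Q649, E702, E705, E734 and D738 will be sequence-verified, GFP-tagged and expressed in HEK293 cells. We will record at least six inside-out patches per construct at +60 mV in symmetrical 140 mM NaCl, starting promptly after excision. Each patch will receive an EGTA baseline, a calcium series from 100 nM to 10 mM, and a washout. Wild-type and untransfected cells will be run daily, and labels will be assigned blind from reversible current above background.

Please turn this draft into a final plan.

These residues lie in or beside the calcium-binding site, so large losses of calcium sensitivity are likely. What matters for the labels is therefore what silence at 10 mM would prove. It would show that calcium failed, leaving open whether anything else could move the gate. That argues for a second activator less affected by these substitutions.

No general principle identifies one, and the answer had to be discovered by testing ions on this channel. Mutants that have lost their calcium response can often still be opened by millimolar cadmium, whereas strontium tends to fail along with calcium. Confirm this with a brief cadmium titration on wild type and the least responsive constructs.

For the final plan, retain the calcium series, daily controls and blinding, then give every patch 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, and wash it out. Omit EGTA from that solution because it binds cadmium. Score reversible current above background with either ion as capable of opening, noting cadmium-only responders as impaired in calcium activation. Report constructs that answer neither as undetermined rather than dead.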